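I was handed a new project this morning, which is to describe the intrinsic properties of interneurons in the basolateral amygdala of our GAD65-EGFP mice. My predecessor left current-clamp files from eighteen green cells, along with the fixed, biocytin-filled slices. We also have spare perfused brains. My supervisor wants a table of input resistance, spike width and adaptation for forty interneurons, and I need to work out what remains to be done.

Before averaging anything, I need to find out how many green cells in this nucleus are excitatory. The line earned its reputation in cortex and hippocampus, but here about a third of the labeled cells seem to be principal neurons. If I pool them, I will overstate my sample and drag every column of the table toward principal cell values.

I will section several spare brains and stain for CaMKII alongside interneuron markers. Interneuron markers alone would let principal cells pass as some unstained subtype. My estimate, p, will be CaMKII-positive green cells divided by all green cells examined. The one-third figure depends on little material and a single antibody, so I would also like confirmation with Slc17a7 and Gad1 in situ hybridization.

Next comes rig time. Forty interneurons require at least 40/(1 − p) green cells. Until I know p, I will plan on sixty, including the inherited eighteen, and add more if fills fail.

Knowing p will not tell me which recordings to keep, so I must process the old slices and fill every new cell. I will call a cell principal if it has densely spiny, pyramidal-like dendrites and CaMKII staining. I will call it an interneuron if it has few spines and VGAT-positive boutons. Anything ambiguous stays unresolved. It is tempting just to drop the big cells with wide spikes, but that would also throw away CCK basket cells.

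The table will show confirmed interneurons, principal neurons and unresolved cells separately. I will then set my recorded principal fraction beside p. If I have found almost none, I should question my classification or the way I pick cells. Last, I will repeat the summaries with the unresolved cells included and note whether any conclusion moves.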